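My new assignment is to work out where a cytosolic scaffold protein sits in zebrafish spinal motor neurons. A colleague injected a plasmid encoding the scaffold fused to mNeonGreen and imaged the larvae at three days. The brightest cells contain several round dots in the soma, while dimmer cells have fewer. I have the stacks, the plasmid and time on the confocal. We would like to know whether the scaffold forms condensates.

What catches my eye is that the dots track brightness and have only been seen with mNeonGreen. Condensates can depend on concentration, but so can tag aggregates. In C. elegans neuronal cell bodies, this fluorophore forms largely immobile foci unaided, despite being monomeric in vitro. They persist weakly at single copy, so injecting less or switching termini would not settle matters. The evidence is thin and comes from worms, so I must check whether it applies to fish.

The first two steps matter most.

1. I will express mNeonGreen alone from the same promoter and image motor neurons of the same age and similar brightness. I will compare dot size and frequency in unsaturated stacks.

2. I will rebuild the fusion with monomeric EYFP, confirming A206K, and give it its own tag-only control. It stays diffuse in worm neurons, unlike mCherry or ordinary EYFP. I will compare fusions at similar expression, ideally as single insertions or knock-ins, so that tag and dose do not change together.

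3. I will bleach dots and diffuse regions in about ten animals per condition. I will start with 200 ms at full power and record for 45 seconds, adjusting until the diffuse control clearly bleaches and recovers. After correcting for background and imaging losses, recovery is (final − postbleach)/(prebleach − postbleach). Recovery of only about a third would suggest solid aggregates, although real stable structures can behave similarly.

4. I will use a lysosomal marker to check for accumulated tag. Acid quenches EYFP, so dots visible with it are unlikely to be lysosomes.

I will trust dots that survive the swap near native expression, are absent from the matching control and agree with antibody staining or a compartment marker. Until then, they are possible tag aggregates. Even diffuse signal would not exclude misfolded, nonfluorescent aggregates.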